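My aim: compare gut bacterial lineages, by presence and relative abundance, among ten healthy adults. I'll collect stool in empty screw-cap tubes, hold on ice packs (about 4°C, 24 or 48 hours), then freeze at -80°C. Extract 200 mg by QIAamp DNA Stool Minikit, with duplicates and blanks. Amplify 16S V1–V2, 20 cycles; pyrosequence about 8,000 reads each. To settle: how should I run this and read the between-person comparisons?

The first thing to weigh is whether the community changes during the cold hold. Gut anaerobes that double in roughly an hour at 37°C essentially stop growing at 4°C, and their DNA remains measurable over two days even if they die. Any drift should be small beside the tenfold or greater differences common between adults for individual genera. Ice packs can run out within a day, though, so use insulated boxes and replace the packs for longer holds.

Recovery is a larger bias. Your 200 mg contains roughly ten billion bacteria, so template is plentiful, reagent contamination should be negligible, and 20 cycles should suffice. However, extraction without bead beating under-recovers tough Gram-positive cells, and common V1–V2 primers match Bifidobacterium poorly. Some lineages may read severalfold low, but the bias acts in the same direction in everyone and is unlikely to erase the differences between people.

Depth mainly limits what you can say about presence. At 8,000 reads, a lineage making up 1% of the amplicons gives about 80 reads, one at 0.1% gives eight, and one at 0.01% is missed nearly half the time. Detection is about 95% likely at 0.04%, so rare lineages will come and go even between duplicates.

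I would run it as planned. Mix each stool before taking aliquots, record the hold time, and use the kit's 95°C lysis option throughout. Remove pyrosequencing errors and chimeras, then compare at equal depth using weighted UniFrac for abundance and unweighted UniFrac for presence. Expect duplicates to cluster by person, with more scatter in the unweighted analysis. Read separation well beyond that scatter as real differences between these people's stools on the day sampled, treating proportions as specific to this method and absences as "not detected".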